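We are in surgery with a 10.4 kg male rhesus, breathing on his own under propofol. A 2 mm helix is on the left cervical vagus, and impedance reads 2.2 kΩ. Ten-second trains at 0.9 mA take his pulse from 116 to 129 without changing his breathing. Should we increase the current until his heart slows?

Leave the current alone and inspect the cuff. You may have caught the sympathetic trunk, which can run against or merge into the rhesus vagus. Tachycardia is only a tentative clue, so trace the trunk under magnification. If the nerves are fused, gently open their common epineurium and part them, preserving the fascicles. Reseat both contacts and the anchor with the trunk excluded.

Retest for 30 seconds per train, since ten is too brief to slow breathing. Close when respiration reliably falls more than 20% without tachycardia. His pulse may drop only a few percent.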